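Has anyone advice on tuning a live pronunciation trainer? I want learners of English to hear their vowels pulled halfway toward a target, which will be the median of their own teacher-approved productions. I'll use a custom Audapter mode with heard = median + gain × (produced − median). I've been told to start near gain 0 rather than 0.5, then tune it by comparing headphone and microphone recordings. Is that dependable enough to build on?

It is a reasonable way to begin, provided you do the tuning. Going by the equation alone can overstate the pull: when this mode shrinks natural variation around a speaker's median, gain 0 leaves about half the mid-vowel deviation. Some speakers get more reduction, and the odd one gets none. Starting near 0 may well suit you, but learners' errors around an approved target could behave differently, as could intermediate gains.

Pilot gain 0 and a gain 1 control, recording both signals. Track F1 and F2 offline across 40–60% of each vowel. Convert each to c = 1200 × log2(F / median), using your target median, and take D = sqrt(c1² + c2²) for each attempt. Each learner's R is mean heard D divided by mean produced D. When evaluating the trainer, exclude learners with R of 1 or more under attenuation, by a rule fixed in advance.

If average R is around 0.5, try staying near 0. If it is clearly lower, turn the gain up. Remeasure at that setting, and build the lessons around the pull your recordings confirm.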